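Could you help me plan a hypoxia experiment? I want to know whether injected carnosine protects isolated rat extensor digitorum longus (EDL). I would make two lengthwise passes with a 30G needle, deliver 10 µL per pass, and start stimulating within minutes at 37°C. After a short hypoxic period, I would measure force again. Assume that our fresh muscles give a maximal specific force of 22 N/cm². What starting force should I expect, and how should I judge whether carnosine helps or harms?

Most people would start from 22 N/cm², perhaps subtracting a few percent for the width of the needle. That could make harmless carnosine look toxic. Two lengthwise 30G passes lower maximal specific force in this preparation by about 30%, even when the needle is dry. Your volume of saline adds no detectable loss.

1. Plan for a starting force of about 0.7 × 22, or roughly 15 N/cm², in vehicle-injected muscles.

2. Allocate muscles to untreated, needle-only, saline and carnosine groups. Keep the path, grip and handling the same in the last three, and match the time from dissection to testing in all four.

3. Record a baseline after injection, at optimal length, including tetani at 100–200 Hz. The deficit is clear there but can go unseen at 1 or 60 Hz, so a healthy twitch does not establish that a muscle is intact.

4. Apply the same hypoxic period to every group and repeat the tetani.

5. Blot and weigh each muscle. Calculate its area in cm² as mass in grams divided by the product of fiber length in centimeters and 1.06 g/cm³. Divide force by that area.

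6. Compare the baselines. Needle-only against untreated tells you what the whole procedure costs, and saline against needle-only tells you what the fluid costs.

7. Report force after hypoxia both in N/cm² and as a fraction of each muscle's post-injection baseline. Untreated and saline-injected muscles keep similar fractions, so percentages alone would conceal the injection loss.

Base your verdict on carnosine against saline, since those groups pay the same procedural cost. If carnosine muscles start weaker than saline muscles, that is evidence of harm. If both start near 15 N/cm² and the carnosine muscles keep reliably more force after hypoxia, conclude that it protects.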